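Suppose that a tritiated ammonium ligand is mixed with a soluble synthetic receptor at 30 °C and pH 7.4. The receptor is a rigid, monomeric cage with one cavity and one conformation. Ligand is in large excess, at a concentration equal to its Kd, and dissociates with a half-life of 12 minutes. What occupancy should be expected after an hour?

Here a dissociation rate is being used to predict when a whole system comes to rest. That can fail if the sites themselves change slowly, since ligand exchange then follows a moving target. This is probably why N-methylscopolamine binding to digitonin-solubilized M2 receptor from Sf9 cells peaks early, declines, and calls for about 15 hours at 30 °C.

Such drift requires another state for the sites to enter. The cage has no second conformation and no partner to influence it, so simple one-step kinetics apply.

The observed rate constant is kon[L] + koff, which equals twice koff when the ligand concentration equals Kd. Binding therefore rises with a half-time of 6 minutes. An hour, the customary five dissociation half-lives, completes 99.9% of the approach. Expect 50% occupancy.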